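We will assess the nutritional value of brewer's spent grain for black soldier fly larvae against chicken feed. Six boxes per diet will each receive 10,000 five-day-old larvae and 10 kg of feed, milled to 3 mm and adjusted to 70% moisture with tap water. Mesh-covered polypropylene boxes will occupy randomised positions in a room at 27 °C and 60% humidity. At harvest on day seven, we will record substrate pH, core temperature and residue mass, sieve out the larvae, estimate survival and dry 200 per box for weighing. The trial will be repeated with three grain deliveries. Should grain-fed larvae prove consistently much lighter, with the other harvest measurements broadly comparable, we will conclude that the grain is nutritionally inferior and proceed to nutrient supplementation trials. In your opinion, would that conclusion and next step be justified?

Larval dry weight on day seven sums up everything that affected growth during the week. Nutrition is one contributor, but so are the temperature, acidity and aeration of the material the larvae live in. We should therefore ask whether two equally nourishing feeds could give the proposed result.

Some alternatives are already covered. Drying removes differences in larval water content, survival estimates reveal major changes in crowding, and randomised positions handle room gradients. Three deliveries guard against one bad batch. Equal feed mass and moisture also give equal dry matter, although fibrous grain and chicken feed may hold that water differently. Comparable residue mass offers some reassurance that neither dried out drastically.

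The harder problem is heat. Ten thousand larvae and their microbes in 10 kg of wet feed can warm the substrate well above room temperature, roughly by ten degrees or more. The size and timing of that peak depend on how readily the feed ferments and how it packs. Grain might overheat early and suppress feeding without killing larvae, or remain cooler while chicken feed warms enough to accelerate growth. By day seven, with the accessible food depleted, both could have settled to similar temperatures. Early acidification could likewise disappear as ammonia accumulates. Matching harvest readings would therefore not show that the larvae experienced matching conditions, and repeating the trial would reproduce the same confounding.

Poor nutrition remains quite plausible, since spent grain is fibrous and has lost most of its starch. However, we would have shown only poorer performance in these boxes, and supplements might then help or fail by changing the heating.

I am fairly confident that the nutritional conclusion would be premature. I would make two changes before starting supplementation. First, follow core temperature continuously and pH daily. Second, if those histories diverge, repeat the comparison with them matched, for example in shallow, temperature-controlled trays. If the weight gap persists under comparable conditions, the conclusion and next step become reasonable.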